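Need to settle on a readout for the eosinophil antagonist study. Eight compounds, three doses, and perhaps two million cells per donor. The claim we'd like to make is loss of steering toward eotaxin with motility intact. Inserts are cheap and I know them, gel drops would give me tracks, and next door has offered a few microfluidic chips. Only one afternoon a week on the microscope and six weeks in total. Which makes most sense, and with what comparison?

I'd base the claim on tracks in gel drops, and use inserts only to choose doses. Fewer cells crossing a filter can mean either poor steering or poor movement, and a few unfamiliar chips won't cover eight compounds.

Spend the first two weeks running all 24 combinations in duplicate on 96-well, 5 µm inserts with two donors. At 25,000 cells per well, that takes about 1.5 million cells including controls. Start with 10 nM eotaxin for 60 to 90 minutes, and pick each compound's lowest clearly inhibitory dose that preserves viability. Use those two microscope afternoons to get the gel assay working, leaving four for the best three or four compounds, one donor each time.

Set about 10,000 cells in 10 µL of 1.5 mg/mL collagen against one wall of each glass-bottom well, then add medium with eotaxin so it enters from the free edge. Pilot 10, 30 and 100 nM, and use 10 kDa fluorescent dextran to see how long the slope lasts. Include a pilot drop with eotaxin in the gel only, which should reverse the direction. Pretreat for 20 to 30 minutes, keeping compound in both gel and medium with matched DMSO. Image every minute for an hour at 37°C, aiming for 50 tracks per condition, and stagger the additions because the gradient fades.

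Your main comparison is compound against vehicle in the gradient, within each donor. Run each in uniform eotaxin and no eotaxin too, making 15 wells for four compounds. The claim holds if forward migration index falls toward the no-eotaxin value, which should be near zero, while speed and motile fraction stay within a preset margin, say 20%. Use the uniform wells for speed and report any outward drift there without subtracting it, since binding or uptake in the gel may leave a weak real gradient. Blocking CCR3 may also remove eotaxin's speed boost, so judge general motility with and without compound in the absence of eotaxin. If baseline movement is poor, add a little IL-5 throughout. Report confidence intervals across donors.

If the gels aren't steering by week two, take your best two compounds to the chips, ideally with your neighbor running them.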